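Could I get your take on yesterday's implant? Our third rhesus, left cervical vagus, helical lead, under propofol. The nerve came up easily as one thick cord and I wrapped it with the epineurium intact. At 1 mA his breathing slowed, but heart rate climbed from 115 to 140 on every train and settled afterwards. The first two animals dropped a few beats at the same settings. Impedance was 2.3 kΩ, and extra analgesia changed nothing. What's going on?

My best bet is that the helix also encloses the cervical sympathetic trunk. In rhesus it usually runs alongside the vagus and can share its epineurium, so the two lift as one thick cord. Slowed breathing suggests you have the vagus too, and 2.3 kΩ only shows that the circuit is intact. The lack of response to analgesia argues against pain.

I'd check these in order:

- Film both eyes during a few trains. Left-only dilation or lid retraction points to sympathetic recruitment, although normal eyes don't exclude it.
- Step from 0.25 to 1.5 mA in 0.25 mA increments, watching blood pressure. Tachycardia that gives way to slowing, without eye signs, favors my second candidate, a vagal afferent reflex. Repeating under controlled ventilation removes the contribution from altered breathing.
- Confirm the 140 against the pulse waveform, since stimulus artifact can inflate an ECG count.

If it looks sympathetic, try lower current or shorter pulses for a window with vagal effects alone. For a reflex, try lower frequency or reversed polarity. If sympathetic effects persist, plan a revision with your vet soon, before fibrosis sets in, or analyze him separately.

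At revision and in future implants, free about 3 cm of vagus and trace the trunk under magnification. If they are merged, make an exception to preserving the epineurium: open it delicately and separate them, sparing the fascicles. Keep the trunk outside every coil.

Before closing, watch the pupils and test with 30-second trains during spontaneous breathing, since slowing develops late. Expect breathing to slow by over 20% with little heart rate change. Sympathetic fibers can also travel within the vagus, so separation doesn't guarantee purely vagal stimulation.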